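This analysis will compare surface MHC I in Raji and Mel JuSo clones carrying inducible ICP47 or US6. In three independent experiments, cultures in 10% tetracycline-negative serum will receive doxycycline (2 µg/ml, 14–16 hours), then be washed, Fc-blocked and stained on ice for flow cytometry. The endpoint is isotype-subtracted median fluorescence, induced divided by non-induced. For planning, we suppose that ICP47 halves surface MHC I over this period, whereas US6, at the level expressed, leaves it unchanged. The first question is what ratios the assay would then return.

Measured fluorescence is approximately background plus a signal proportional to surface MHC I. Subtracting the isotype removes the background, and dividing by the non-induced value cancels differences in baseline expression between clones. For illustration, a non-induced median of 1,020 with a background of 20 would become 520 after halving, giving 500/1,000. Turnover of existing MHC I needs no further correction, because the assumed halving already describes the surface at harvest, and staining on ice preserves that state.

One possible distortion is doxycycline itself, which is present only in the induced cultures and can inhibit mitochondrial translation. Its effect would multiply both ratios, so a reduction of roughly 20% would give 0.4 for ICP47 and a misleading 0.8 for US6. However, 2 µg/ml for 14–16 hours is an ordinary, brief induction, and any change in this abundant surface protein is likely to be much smaller. Treating the parental cells would confirm that, but there is no good reason to build such an effect into the prediction.

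Leaky expression could also lower the non-induced baseline and compress the ICP47 response. That would require substantial TAP inhibition without inducer, and tetracycline-negative serum removes the main avoidable cause.

On the stated assumptions, the assay should return ratios of about 0.5 for ICP47 and about 1.0 for US6 in both Raji and Mel JuSo, with modest scatter among the three experiments.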